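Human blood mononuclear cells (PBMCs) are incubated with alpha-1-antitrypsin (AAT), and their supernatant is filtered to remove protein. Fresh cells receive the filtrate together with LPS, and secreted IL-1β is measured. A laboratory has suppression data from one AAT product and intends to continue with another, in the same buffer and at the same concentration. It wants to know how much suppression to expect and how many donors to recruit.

Begin with what reaches the responding cells. A 3 kDa filter retains AAT, so suppression must travel in something small. That activity tracks the free thiol of AAT's only cysteine, Cys232, which is often disulfide-capped. Reducing purification is expected to uncap it, whereas buffer exchange does not. Equal protein doses can therefore supply very different thiol doses, and the quantity you need is:

Thiols per molecule = (sample thiol molarity − blank thiol molarity) / AAT molarity.

At 4 mg/ml, the denominator is about 77 µM. Expect thiol-rich material such as Zemaira to lower IL-1β by roughly a quarter to a little over half. For thiol-poor material such as Prolastin, expect roughly zero. ATP-triggered assays favor oxidized AAT, so their ranking would mislead you.

The procedure follows from this.

1. Check for a reducing step in manufacture, and assay every lot's thiols fluorimetrically after buffer exchange.
2. Locate any difference by iodoacetamide alkylation, trypsin digestion and mass spectrometry of Cys232 peptides. Omit prior reduction, which would erase it.
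3. Incubate PBMCs with 4 mg/ml AAT for 30 minutes without serum, which contributes AAT and antioxidants. Filter at 3 kDa and measure thiols immediately. Compare with a known active lot, since no cutoff is validated.
4. Culture fresh PBMCs in filtrate with 1 µg/ml LPS for six hours, comparing products within donors. Untreated-cell, oxidized-AAT and cell-free AAT filtrates should be inactive. Activity in the last suggests product carryover.
5. Measure secreted IL-1β, since its mRNA, TNF, IL-6 and IL-8 are not expected to change.
6. Size the cohort from a pilot with the intended lot. If it is inactive, obtain thiol-rich material and retain the inactive product as a comparator.

The evidence rests on few donors, small effects remain possible, and the mediator is unidentified. Oxidation also alters methionines, so test causality by selectively blocking the thiol, and by reducing an inactive product and removing the reductant.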